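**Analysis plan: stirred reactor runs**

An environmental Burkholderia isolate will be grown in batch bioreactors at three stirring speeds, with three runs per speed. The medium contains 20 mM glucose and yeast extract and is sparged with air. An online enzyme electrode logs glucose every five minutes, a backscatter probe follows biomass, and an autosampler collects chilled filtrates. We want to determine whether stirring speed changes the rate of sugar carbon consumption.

**Primary outcome.** Consumption will be calculated as 6 × [S(0) − S(t)] mmol carbon/L, where S is the combined concentration of glucose, gluconate and any 2-ketogluconate in mM. Speeds will be compared using the slope of consumption over time, with each run as one replicate.

**Rationale.** The electrode stops detecting a glucose molecule once cells oxidize it to gluconate, although all its carbon is still in the broth. The trace can approach zero well before most of that carbon is used. Absence of glucose dehydrogenase from the isolate's annotation would not rule this out.

**Measurements.** All three compounds will be quantified offline in starting medium and in filtrates through stationary phase. The electrode will trigger closer sampling as glucose runs low, when gluconate is likely to peak. No fixed correction will be applied, because conversion under these conditions is unknown.

**Checks.** We will identify the first decline in S against variation between runs and check biomass against carbon removed, allowing for yeast extract. Electrode data alone will be labeled as glucose disappearance.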